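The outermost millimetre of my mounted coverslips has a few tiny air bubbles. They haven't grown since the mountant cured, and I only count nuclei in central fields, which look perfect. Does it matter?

No, it doesn't matter. A few tiny, stable bubbles at the rim are common and won't affect nuclear counts in clear central fields, so carry on. I wouldn't remount, since lifting a cured coverslip risks damaging the cells.

Just store the slides flat and in the dark as usual.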